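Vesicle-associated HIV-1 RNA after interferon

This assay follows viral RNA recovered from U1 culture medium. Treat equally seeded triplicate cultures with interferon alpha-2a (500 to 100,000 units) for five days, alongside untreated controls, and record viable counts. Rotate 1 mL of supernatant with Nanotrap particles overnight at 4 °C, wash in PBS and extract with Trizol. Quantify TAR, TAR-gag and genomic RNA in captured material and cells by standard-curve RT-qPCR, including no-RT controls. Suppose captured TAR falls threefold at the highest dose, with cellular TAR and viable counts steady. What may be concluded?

Steady viable counts and cellular TAR argue against cell loss or a general fall in TAR production. The harder question is what carries the RNA recovered from the medium.

Nanotrap particles enrich material by affinity and can collect virions and ribonucleoprotein complexes along with vesicles. U1 cells release some virus even without stimulation, and interferon can suppress that release, partly through tetherin. Since every genomic RNA contains TAR, fewer virions would lower captured TAR without any change in vesicles. To explain a threefold fall alone, however, virions must supply at least two thirds of the starting TAR signal. That is doubtful in unstimulated U1 cells, whose defective Tat favours short transcripts, and the planned standard curves test it directly. If the loss of TAR copies greatly exceeds the loss of genomic copies, allowing for two TAR elements per genome, ordinary virions cannot account for it.

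Altered capture is another possibility, but the added interferon protein is small beside the serum protein already present, making a threefold loss through competition unlikely.

The supported conclusion is that high-dose interferon reduces capturable extracellular TAR RNA about threefold without depleting the cellular pool. Provided TAR greatly exceeds genomic RNA, as is likely, reduced export of short TAR transcripts is the best reading. Assigning that loss specifically to vesicles requires fractionation with vesicle markers and p24, plus RNase protection with and without detergent. Distinguishing fewer vesicles from less TAR per vesicle also requires vesicle counts.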